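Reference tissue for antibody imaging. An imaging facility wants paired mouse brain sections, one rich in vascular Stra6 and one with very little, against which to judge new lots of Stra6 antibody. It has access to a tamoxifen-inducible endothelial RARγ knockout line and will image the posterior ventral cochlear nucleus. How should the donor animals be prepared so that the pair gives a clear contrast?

Delete the receptor while the donors are depleted of vitamin A. Knockouts made on chow retain much of their vascular Stra6 staining for weeks, which could make a good antibody look nonspecific.

Use 0 IU/kg feed from embryonic day 14, tamoxifen at four weeks, and 14,000 IU/kg from five weeks until collection at six. Cre-negative littermates regain strong staining, whereas knockout vessels stay nearly blank. Collect on time, since this contrast reflects early induction. Bank these refed littermates as the high and low references, and judge each lot on their vessels.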